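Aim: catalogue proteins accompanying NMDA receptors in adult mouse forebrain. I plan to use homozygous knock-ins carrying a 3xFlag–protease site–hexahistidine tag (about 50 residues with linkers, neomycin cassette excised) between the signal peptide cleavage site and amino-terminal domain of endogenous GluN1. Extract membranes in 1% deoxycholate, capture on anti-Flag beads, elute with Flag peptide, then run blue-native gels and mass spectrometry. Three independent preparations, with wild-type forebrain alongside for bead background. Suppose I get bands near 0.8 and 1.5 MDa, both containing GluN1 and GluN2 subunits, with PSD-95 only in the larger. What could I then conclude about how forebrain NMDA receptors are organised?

Because every GluN1 subunit in your homozygotes carries the tag, I would first ask whether these are still normal receptors. To create a false population, the tag would have to change assembly or synaptic targeting substantially. That is unlikely here. Expression remains under endogenous control, the cassette is gone, and the tag sits at the extracellular tip, across the membrane from the GluN2 tails that bind PSD-95. Losing GluN1 function is also lethal at birth, so healthy adults argue against gross disruption. A blue-native GluN1 blot of your wild-type input would show whether untagged receptors give the same bands.

Extraction sets a more relevant limit. Deoxycholate can strip weak partners and leave some postsynaptic material insoluble, so band intensities need not match proportions in the brain. Indiscriminate aggregation, however, would poorly explain two reproducible, discrete bands with PSD-95 confined to one.

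You could conclude that extractable forebrain NMDA receptors occur in at least two classes of assembly. The 0.8 MDa form fits a receptor tetramer with few or no partners, allowing for glycans, detergent and dye on roughly 0.55 MDa of protein. The 1.5 MDa form contains higher-order complexes, at least some incorporating PSD-95, provided it is absent from the wild-type pull-down. Report both masses as apparent, and treat the upper band's protein list as potentially describing a family of similarly sized complexes, since those proteins need not all accompany the same receptor.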